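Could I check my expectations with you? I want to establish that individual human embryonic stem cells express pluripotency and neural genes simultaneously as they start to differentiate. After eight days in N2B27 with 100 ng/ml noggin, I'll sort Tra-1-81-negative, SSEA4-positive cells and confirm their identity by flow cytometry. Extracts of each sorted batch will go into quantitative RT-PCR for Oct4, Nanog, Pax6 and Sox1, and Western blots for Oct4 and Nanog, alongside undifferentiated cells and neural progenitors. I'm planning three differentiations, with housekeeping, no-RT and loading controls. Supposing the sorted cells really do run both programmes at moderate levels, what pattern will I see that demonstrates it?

You'd expect Oct4 and Nanog below stem cell levels, with Pax6 and Sox1 below progenitor levels. But each extract averages thousands of cells, so a half-and-half mixture of stem-like and neural cells would give that too. Does the sort exclude a mixture? It should remove most fully undifferentiated cells, but surface antigens needn't switch in step with transcription factors, so both states could share your gate. Replicates would just reproduce the average. I'd co-stain sorted cells for Oct4 and Pax6, using your two reference populations to set thresholds, and count double-positive nuclei. No pattern in your planned PCR or blots can demonstrate co-expression; you need both markers in the same cell.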